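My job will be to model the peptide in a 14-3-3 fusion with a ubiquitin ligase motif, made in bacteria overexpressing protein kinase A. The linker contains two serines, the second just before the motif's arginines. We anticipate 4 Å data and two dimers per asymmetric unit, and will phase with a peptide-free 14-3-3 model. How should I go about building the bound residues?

Bias from the search model is the standard fear, but ours contains no peptide to imprint on the groove.

I'm less comfortable that a powerful reagent will meet several similar groups before I identify its product. Reactivity spills over, and the resulting forms can be hard to tell apart. Chemists see this when hydrochloric acid, added to remove a protecting group, also replaces bromine with chlorine on a very electron-rich ring, probably by reversing bromination, and proton NMR misses it.

For me, the spillover would be the kinase reaching the linker. At 4 Å, I could draw ligase side chains onto linker backbone and never notice.

Apparently this kinase can phosphorylate a serine with arginines on its downstream side, and 14-3-3 can take that stretch backwards instead of the motif. The evidence is sparse, so I'll let connectivity decide. I'll list all tail serines and threonines, then locate every nearby conserved C-terminal tryptophan, including those of symmetry mates. For each of the four grooves, I'll trace the connection and count residues, allowing at most 3.5 Å apiece. I'll refine each feasible site in both directions and compare omit maps. If they tie, I'll model only supported backbone and phosphate, and request a construct with both linker serines changed to glycine.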